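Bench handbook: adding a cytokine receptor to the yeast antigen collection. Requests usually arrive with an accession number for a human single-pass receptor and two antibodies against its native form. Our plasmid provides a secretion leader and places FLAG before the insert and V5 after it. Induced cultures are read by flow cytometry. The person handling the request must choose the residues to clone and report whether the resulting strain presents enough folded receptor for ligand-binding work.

1. Compare the annotated ectodomain with the predicted fold, and flag hydrophobic residues left over beside the membrane. Even a dozen can strongly reduce FLAG and V5 and leave antibody binding near background, so cloning by annotation alone can make a usable receptor look hopeless.
2. Omit the native signal peptide, which can cause similar losses.
3. Clone with and without each flagged segment, because the evidence comes from just one receptor. Try exon junctions as boundaries, but keep folded regions, structural cysteines and needed epitopes.
4. Stain three independent inductions for both tags and with both antibodies. Set voltages using an established bright strain, since untrimmed clones may be dim.
5. Calculate test geometric mean divided by trimmed geometric mean. Two reduced tags indicate poorer display, a greater antibody loss suggests poorer folding, and V5 loss alone suggests truncation.
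6. Heat cells for ten minutes across roughly 45 to 75 °C, then cool and stain. Falling binding confirms conformational recognition.
7. Bank the best construct. If binding remains weak, mutagenize the trimmed version, because the fold may also be unstable.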